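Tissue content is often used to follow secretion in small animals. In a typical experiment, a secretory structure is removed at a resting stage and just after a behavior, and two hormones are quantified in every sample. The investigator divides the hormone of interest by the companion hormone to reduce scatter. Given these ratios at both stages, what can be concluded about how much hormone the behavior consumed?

Treat the structure as a sturdy body plus a delicate branch. The body contains target amount a and reference amount c. The branch contains target b and reference d.

A whole specimen gives the ratio (a + b)/(c + d), while one missing its branch gives a/c. If branches are lost only at the later stage, then with no secretion:

Apparent depletion = 1 − [a/(a + b)] / [c/(c + d)].

This vanishes only when both hormones have the same proportion in the body. Normalization thus corrects tissue loss only when the reference is distributed like the target. With nearly all the target and little reference in the branch, apparent depletion approaches 100%.

For ecdysis-triggering hormone in crab pericardial organs, the vulnerable parts are the anterior and posterior bars, especially near molting. The false depletion can be around 95%, and evenly distributed crustacean cardioactive peptide cannot expose it. That size is approximate and cannot be used as a correction factor.

Since an extract cannot reveal the missing b, establish recovery anatomically.

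First, map both hormones by double immunolabeling whole mounts. Second, and most importantly, verify the target-rich parts before extraction. Reject specimens only on anatomy, list rejections for each stage, and define whether amounts are per organ or pair. Third, measure the artifact using whole and intentionally trimmed specimens of one stage. An artifact matching the stage difference makes unscored samples inconclusive.

Fourth, compare complete specimens taken just before and after the behavior, and stain additional ones to see whether terminals persist but empty. Fifth, seek a circulating pulse in closely timed samples, checking co-elution with synthetic hormone on HPLC. Sixth, multiply its concentration in nM by fluid volume in ml to obtain pmol. Clearance is omitted, so this only checks that stores are sufficient.

Without verified completeness, state what was recovered and that stage-dependent loss could account for it. No depletion percentage is justified.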